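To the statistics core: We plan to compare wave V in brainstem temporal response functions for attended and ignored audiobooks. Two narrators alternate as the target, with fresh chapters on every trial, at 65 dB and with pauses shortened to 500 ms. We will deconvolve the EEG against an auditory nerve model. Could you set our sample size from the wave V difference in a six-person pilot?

Before we size anything, notice that your stimulus contains events that drive a second, slower generator, which also responds to your manipulation. Deconvolution can spread such activity into the lags reserved for the fast response. Because that error is systematic, more participants only make it more convincing.

Here the events are pauses. Even at 500 ms, they evoke large, attention-dependent cortical offset and onset responses, which become a slow shift running across zero lag. Equal wave Vs could then look unequal, and we would be powering your study to detect cortex.

Please change the pilot in two ways. Present every passage once attended and once ignored, in counterbalanced order, because stories can give different responses even with one narrator. Then find silences over 490 ms in each narrator's separate audio, and zero the EEG during all of them before deconvolving. Use that same masked EEG for both responses. Once their baselines agree at long negative lags, send us the wave V amplitudes and we will calculate from those.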